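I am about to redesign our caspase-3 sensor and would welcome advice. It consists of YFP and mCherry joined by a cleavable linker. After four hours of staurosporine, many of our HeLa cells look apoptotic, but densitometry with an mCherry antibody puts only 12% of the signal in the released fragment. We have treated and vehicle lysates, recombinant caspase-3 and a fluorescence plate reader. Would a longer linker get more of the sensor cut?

Keep the linker until you have calibrated the blot. Released mCherry can give so little signal per molecule that cleavage reads five or more times too low, so your sensor may already work well.

Digest vehicle lysate to completion with caspase-3, and run equal amounts of digested and undigested lysate beside your samples. Divide the digested control's product signal by the undigested control's precursor signal to get k. For each sample, cleavage is P/(P + kU), where P is product and U is precursor. Confirm with an anti-GFP blot and with FRET loss scaled between those controls.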